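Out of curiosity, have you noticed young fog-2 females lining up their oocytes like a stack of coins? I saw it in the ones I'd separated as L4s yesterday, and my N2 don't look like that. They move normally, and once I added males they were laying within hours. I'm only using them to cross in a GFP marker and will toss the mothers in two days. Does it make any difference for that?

No, it makes no difference for your cross. That stack of coins is the normal appearance of an unmated fog-2 female. Sperm provide the signal that triggers oocyte maturation and ovulation, and since she makes none, her oocytes arrest and pack together in the gonad. Young N2 have their own sperm to keep the queue moving. Laying within hours of adding males is just what you'd expect, and the stacking is a good sign that your females were virgins, so carry on as planned.

When you pick the next generations, remember that the F1 will all carry fog-2, so about a quarter of the non-male F2 from selfing will be females. If you don't want the mutation in your final GFP line, single several F2 and keep a line whose offspring are all self-fertile. The same stacked look will help you spot the females.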